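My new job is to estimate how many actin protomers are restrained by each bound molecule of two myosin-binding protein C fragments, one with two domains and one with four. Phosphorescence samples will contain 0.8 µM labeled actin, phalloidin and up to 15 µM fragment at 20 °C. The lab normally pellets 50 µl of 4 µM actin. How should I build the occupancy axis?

I could fit the normal pelleting assay and calculate downward, but then my horizontal axis would be an extrapolation. Apparent constants are dependable where they were fitted. Elsewhere they may stretch the axis while leaving a perfectly convincing curve.

With these proteins, a fivefold drop in actin can leave one fragment at about half its calculated occupancy and another on target. Nobody knows why, and the evidence is too sparse to assign a correction factor. If I counted twice as many molecules as were attached, each would seem to reach roughly half as far along the filament, and I could invent a difference between the fragments.

So each needs its own occupancy measurement at 0.8 µM actin. Correcting for depletion is necessary but won't rescue the shortcut, since ignoring depletion errs the other way. I'll spin 250 µl to retain our usual pellet size, matching label, phalloidin, buffer and temperature, and titrate both fragments through to 15 µM. Only those data will supply v, the molecules bound per protomer, when I fit the number of protomers restrained.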